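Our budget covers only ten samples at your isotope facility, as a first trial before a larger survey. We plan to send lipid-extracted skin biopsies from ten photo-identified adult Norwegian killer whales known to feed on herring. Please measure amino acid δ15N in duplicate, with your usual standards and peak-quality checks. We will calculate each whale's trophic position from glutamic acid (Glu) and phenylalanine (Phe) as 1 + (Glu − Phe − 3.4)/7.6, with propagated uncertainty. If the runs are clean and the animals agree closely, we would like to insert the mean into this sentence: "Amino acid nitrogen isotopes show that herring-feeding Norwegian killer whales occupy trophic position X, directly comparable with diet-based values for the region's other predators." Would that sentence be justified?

I need both reliable isotope values and a valid conversion to trophic position for this sentence to hold. Duplicates, standards and peak checks cover the measurements. Photo-identification gives me ten distinct adults with known feeding habits, enough for a trial mean. Phenylalanine should largely account for baseline variation.

That leaves the constants. The 3.4‰ assumes an algal base, which suits a herring food chain. The 7.6‰ assumes that every trophic step widens the Glu–Phe gap equally, including the step into a whale, and nothing here establishes that. Glutamic acid enrichment depends on how nitrogen is processed and excreted. In a urea-excreting carnivore eating abundant protein that closely matches its needs, I expect less enrichment than in plankton grazers.

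Would the difference matter? If I put herring at about 3.2, their predators sit near 4.2 by diet. If the final step added only 3.5‰, as an illustration, the equation would count it as 0.46 of a level and return about 3.7. Reduced enrichment in the herring would lower that further. An error of half a level could easily reorder the region's predators.

Close agreement would not reassure me, because all ten whales would share the bias. Propagating uncertainty around 7.6 would widen the interval while leaving it centered in the wrong place. I could use a separate enrichment factor for the whale step, but these biopsies cannot independently establish it, and tuning it to the known diet would make the claimed comparability circular.

So I would not accept the sentence, even with clean runs. I would analyze the ten samples and report Glu, Phe and their difference as a reference for known herring feeders in the larger survey, stating that the conventional equation probably underestimates their trophic position and is not directly comparable with diet-based values.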